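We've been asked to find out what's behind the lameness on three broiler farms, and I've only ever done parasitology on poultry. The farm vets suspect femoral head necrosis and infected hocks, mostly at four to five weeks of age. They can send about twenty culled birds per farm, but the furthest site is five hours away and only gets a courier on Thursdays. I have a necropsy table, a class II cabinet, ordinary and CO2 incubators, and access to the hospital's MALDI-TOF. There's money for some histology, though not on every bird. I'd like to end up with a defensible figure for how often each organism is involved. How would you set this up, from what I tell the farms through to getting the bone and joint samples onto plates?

I'd culture the same sites from every bird, and have the far farm cull on Thursday morning for Friday necropsy.

1. Request twenty freshly culled, untreated lame birds per farm, spread across houses, with age and treatment history. Exclude birds found dead. Ship them promptly chilled, never frozen, and plate within about 24 hours.
2. Wet the feathers with disinfectant, skin the legs and score lesions. Dislocating hips can detach normal cartilage caps, so don't count separation alone.
3. Sample both proximal femurs, both proximal tibiotarsi and both hocks, plus any spinal abscess, taking normal-looking sites first. In the cabinet, sear each surface, open it with a fresh sterile blade, and swab the metaphysis or joint.
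4. Plate onto blood agar and CNA in 5% CO2, and MacConkey in air, at 37 °C. Read at 24 and 48 hours.
5. Identify each significant colony type by MALDI-TOF and freeze isolates. Expect Enterococcus cecorum, E. coli and staphylococci.
6. Fix half of each bone in formalin, then choose about five birds per farm for histology, including doubtful and culture-negative cases. Freeze hock tissue for reovirus and Mycoplasma synoviae PCR.

Define a positive beforehand, such as pure or predominant growth from a lesion. Skin contaminants can inflate your figures, especially for staphylococci, so use the normal-looking sites as controls. An organism about as common there as in lesions is less convincing, though some of those sites may have early infection. Report the proportion of lame birds positive per farm, with confidence intervals (up to about 20 percentage points either way). Practise on a few spare birds first.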